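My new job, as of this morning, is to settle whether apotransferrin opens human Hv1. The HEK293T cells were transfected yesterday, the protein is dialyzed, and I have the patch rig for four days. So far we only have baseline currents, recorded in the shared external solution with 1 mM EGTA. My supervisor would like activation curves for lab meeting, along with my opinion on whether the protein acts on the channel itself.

Those baselines are probably already shifted. In this cell line, external EGTA lowers the half-activation voltage by something like 40 mV, enough to hide albumin's effect entirely. Nobody is sure how it does so, but a blank result in the shared solution would tell me little.

So my first task is to mix a bath with no chelator or added divalents, putting 1 mM EGTA into just one aliquot. I need four conditions at pH 7.5: no addition, apotransferrin, EGTA and the combination. With the pipette at pH 6.5, I'll hold at −60 mV and give 1.5 s steps up to +60 mV every 10 s, then fit conductance against voltage. Albumin at 500 µM in plain bath should confirm that the cells can respond.

Apotransferrin binds metals, so a leftward shift won't establish direct action, and losing it in EGTA won't exclude it. I'll request H140A to see whether the effect survives weakened zinc binding, and S3–S4 loop mutants to look for a contact site. I won't claim binding without independent evidence such as FRET.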